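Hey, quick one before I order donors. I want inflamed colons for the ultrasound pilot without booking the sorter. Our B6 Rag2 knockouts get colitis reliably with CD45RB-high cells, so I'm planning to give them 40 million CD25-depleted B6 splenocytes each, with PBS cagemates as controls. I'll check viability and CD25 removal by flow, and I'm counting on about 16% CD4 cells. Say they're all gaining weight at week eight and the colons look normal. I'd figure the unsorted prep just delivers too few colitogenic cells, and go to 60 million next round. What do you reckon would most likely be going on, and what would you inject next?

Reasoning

At 16%, 40 million splenocytes contain about 6.4 million CD4 cells. Even if only half are naive, that is several times the usual 0.4 to 0.5 million CD45RB-high cells, so a shortage of colitogenic precursors is unlikely. Reliable disease in this colony argues against unsuitable flora, and the flow checks would catch dead cells or failed depletion.

The two preparations also differ in what accompanies the naive cells. Sorting for high CD45RB excludes most regulatory and memory cells, whereas CD25 depletion leaves the Foxp3-positive cells that express little or no CD25. If these make up just 2 to 3% of the CD4 cells, each mouse receives roughly 130,000 to 190,000, and they can expand and regain CD25 in a lymphopenic host. A clean CD25 plot would not reveal them. The large inoculum also fills the empty compartment quickly, limiting the proliferation that drives disease, while transferred B cells and CD8 cells may add restraint. PBS cagemates cannot distinguish such protection from failed transfer, since both would leave the colon normal.

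Healthy mice at week eight would therefore most likely have been reconstituted with a self-regulating immune system. That is considerably more probable than underdosing, though the contribution of each population is uncertain. Going to 60 million preserves the same proportions and would probably fail again.

The next injection, and preferably the first, should be about 0.5 million naive CD4 cells per mouse, isolated by magnetic negative selection that removes non-CD4, CD44-high and CD25-positive cells. This needs no sorter, and a Foxp3 stain on an aliquot would confirm that few regulatory cells remain.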